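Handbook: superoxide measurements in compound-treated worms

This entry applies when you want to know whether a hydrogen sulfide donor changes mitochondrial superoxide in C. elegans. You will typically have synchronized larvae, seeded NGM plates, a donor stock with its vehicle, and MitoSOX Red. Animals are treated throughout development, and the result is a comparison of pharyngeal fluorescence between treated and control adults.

A worm's brightness depends on its supply of working probe as well as on its superoxide. Sodium GYY4137 at 100 µM can quench 10 µM MitoSOX on a shared plate, making superoxide seem almost abolished. Keep these two reagents apart. The evidence is qualitative and the staining workaround is unvalidated, so begin with a pilot.

1. Test the reagents without worms, because unstained animals and oxidant-only controls miss this fault. Make seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, following your planned mixing order and incubation. Compare color and fluorescence.
2. Repeat in buffer with xanthine and xanthine oxidase, since unoxidized dye is dim. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A shortfall from one beyond replicate variation rules out co-exposure. Compatible donors may share plates with dye from L1.
3. For GYY4137 or any donor that fails, raise L1 larvae to young adulthood at 20°C on dye-free donor or vehicle plates. This separation matters most, because it keeps the reagents from meeting in the agar.
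4. Wash three times in M9 to remove external donor. Include controls exposed briefly to donor just before washing. They should match vehicle worms if carryover is negligible, although internalized donor remains untested.
5. Stain in darkness on identical donor-free plates containing 10 µM MitoSOX, calculated over the whole plate volume. Choose the shortest time that lifts controls clearly above autofluorescence, because treatment effects may fade.
6. Transfer to seeded plates without either reagent for one hour to clear gut dye.
7. Image at fixed settings and measure the terminal pharyngeal bulb in raw files so that intensities are comparable.
8. Measure membrane potential, since depolarization reduces dye uptake. Suspect probe failure if readings approach background, and confirm any decrease with an independent redox readout.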